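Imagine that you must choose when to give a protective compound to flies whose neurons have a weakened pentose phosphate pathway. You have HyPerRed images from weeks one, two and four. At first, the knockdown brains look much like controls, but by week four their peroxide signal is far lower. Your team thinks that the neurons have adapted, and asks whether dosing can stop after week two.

Before you choose a schedule, ask what else makes a brain dim. A sensor that has stopped fluorescing will do it. Weeks of disturbed redox metabolism can apparently extinguish these proteins more than age alone does. The evidence is slim and the mechanism unproven, but consider the cost of missing it. You could withdraw treatment just when the neurons need it most, and identical microscope settings would give you no protection.

So take both genotypes at all three ages. Are they brighter than brains with no sensor? Do they respond to 600 micromolar peroxide and then 10 millimolar pyruvate? Those are starting doses for permeabilized larval tissue, so adjust as needed. Keep only the ages where every group passes, and list how many brains of each genotype were unmeasurable.

Next, stain fixed week-four brains for 4-hydroxynonenal, dividing by N-cadherin in the same region. That reports lipid damage without relying on your sensor. If damage is elevated, the case for adaptation weakens. Darkness alone establishes neither recovery nor stress, and it cannot justify stopping treatment.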